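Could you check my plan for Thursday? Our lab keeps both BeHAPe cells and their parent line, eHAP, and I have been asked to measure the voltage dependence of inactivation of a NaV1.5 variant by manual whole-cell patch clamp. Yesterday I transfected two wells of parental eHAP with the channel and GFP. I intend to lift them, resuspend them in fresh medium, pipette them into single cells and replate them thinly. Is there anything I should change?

The wells you transfected hold parental eHAP, so your routine is fine. It is the BeHAPe derivative that blebs and resists sealing after fresh medium or pipetting shear. That line needs conditioned medium started over a week ahead, a Versene lift the day before recording, a 10 µm mesh and no more than about 30 minutes in bath solution. The parent does not show this blebbing. Resuspend in fresh medium, triturate until the cells separate and plate thinly. On Thursday, choose smooth, isolated green cells and run your inactivation protocol.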